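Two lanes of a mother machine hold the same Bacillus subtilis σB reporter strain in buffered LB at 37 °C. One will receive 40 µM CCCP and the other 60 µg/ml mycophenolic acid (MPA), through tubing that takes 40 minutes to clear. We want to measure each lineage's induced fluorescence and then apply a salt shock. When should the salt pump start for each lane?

Reporter timing follows the stressor: CCCP blocks ATP synthesis and gives a transient signal, half-maximal around 20 minutes, while MPA depletes guanine nucleotides and gives a lasting one, half-maximal around 190. A shared early shock would therefore catch MPA cells barely induced.

Doubling 190 suggests a plateau after roughly six hours. That is extrapolation, so confirm flatness in a ten-hour pilot. For salt arriving seven hours after MPA, start pumping at 420 − 40 = 380 minutes, and average frames 360–410 minus baseline. For CCCP, subtract 40 from its measured peak time.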